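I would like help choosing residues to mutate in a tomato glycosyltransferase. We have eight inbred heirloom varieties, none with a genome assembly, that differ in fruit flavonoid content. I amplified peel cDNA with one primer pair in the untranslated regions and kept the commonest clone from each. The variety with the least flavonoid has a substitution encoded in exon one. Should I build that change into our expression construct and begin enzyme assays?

First amplify all eight varieties with two non-overlapping forward primers in the 5′ untranslated region (UTR), one near the start codon and one farther upstream. Pair each separately with your reverse primer. Even inbred tomatoes could have duplicated first exons whose different UTRs amplify unequally. Your substitution might therefore belong to a minor transcript while the peel mostly expresses the ordinary form. More clones from your original reaction would preserve that bias.

Check the reference for extra exons far upstream. Clone every product size, read about twelve clones per reaction, and tally them separately by UTR and coding sequence. If the primers disagree or an alternative recurs, splice variants aside, sequence the locus and upstream region to assign each form to a copy or allele. Use 5′ RACE from a shared exon to learn which predominates in peel.

If both primers support only the substitution, build it, although a divergent copy could still escape both. Test by complementation before blaming this gene for the low flavonoid content.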